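A movement scientist naturally assumes that volunteers stop aiming when asked. People learning to steer a rotated cursor are told, on occasional trials, to drop their strategy, so that only unconscious adaptation shows. Some aiming probably lingers, and it can make unconscious learning appear to improve when it hasn't.

A fly geneticist places similar trust in a drug-stabilised repressor meant to hold a gene knockdown off until adulthood. At 25 °C the hold is incomplete, and harm done during development can pass for swift decline in the adult.

The mechanisms are unrelated, but each time something turned down is counted as turned off.

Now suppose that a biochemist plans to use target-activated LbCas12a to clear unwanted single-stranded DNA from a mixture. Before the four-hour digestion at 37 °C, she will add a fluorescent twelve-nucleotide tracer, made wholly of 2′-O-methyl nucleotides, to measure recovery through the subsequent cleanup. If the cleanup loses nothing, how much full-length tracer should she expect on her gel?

Answering "all of it" treats a hindrance as a prohibition, and even a slow reaction adds up over hours. The modification corresponds to the instruction or the repressor, and continued cutting to whatever escapes them. She may well recover less than she added, and blame a faultless cleanup.

Activated LbCas12a can in fact cut strands fully modified with either 2′-O-methyl or phosphorothioate. Laboratories' experiences differ, and no general rate lets her predict the loss. The third option, locked nucleic acid (LNA), can protect completely, but it must occupy every position. Scattered LNAs only delay cleavage or steer it to certain sites.

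She should order an all-LNA tracer and incubate both versions at 500 nM in her activated mixture, sampling beyond four hours. After stopping aliquots at 65 °C for ten minutes, she should run them on a 20 percent polyacrylamide, 8 M urea gel, and use only a tracer whose band persists without shorter products.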